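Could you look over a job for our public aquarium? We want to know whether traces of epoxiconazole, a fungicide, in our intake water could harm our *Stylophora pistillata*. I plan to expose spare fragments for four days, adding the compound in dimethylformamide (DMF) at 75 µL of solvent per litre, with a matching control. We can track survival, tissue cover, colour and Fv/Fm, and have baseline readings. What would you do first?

Replace the DMF stock with saturated seawater. Stir excess fungicide in glass at test temperature for at least 48 h, allow an hour's settling, then dilute the particle-free middle 80% and measure the concentrations.

Your planned control could conceal stress. *Montipora digitata* can throw out its digestive filaments within four days below the standard 100 µL/L of DMF, while everything you track can look normal at fifteen times that. Your species may differ, so if you retain DMF, minimise it and count fragments ejecting filaments in both solvent and plain seawater controls.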